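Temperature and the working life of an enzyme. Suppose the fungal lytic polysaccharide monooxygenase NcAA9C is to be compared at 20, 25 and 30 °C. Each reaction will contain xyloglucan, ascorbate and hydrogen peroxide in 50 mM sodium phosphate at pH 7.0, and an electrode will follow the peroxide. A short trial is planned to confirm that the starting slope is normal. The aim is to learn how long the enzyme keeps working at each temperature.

Run this comparison in MOPS. In phosphate at pH 7.0, ascorbate reduces the copper of NcAA9C about tenfold more slowly, and the enzyme inactivates sooner during peroxide-driven turnover on xyloglucan. The planned trial would reveal neither effect, because the initial rate on abundant substrate is unchanged. A reduced enzyme performs several cleavages before it needs reducing again, so slow reduction barely affects early output. This sensitivity varies among enzymes, and the bacterial SmAA10A is little affected.

A buffer must therefore be judged on reduction rate and the full progress curve as well as the initial rate. Anyone wishing to use phosphate should compare it with MOPS at matched pH on all three, measuring reduction by anaerobic stopped-flow fluorescence with 10–200 µM ascorbate.

For the temperature series, start with 50 nM enzyme, 4 g/L xyloglucan, 100 µM H2O2, 100 µM ascorbate and 0.1 M KCl. When a trace flattens early, add fresh enzyme. Renewed consumption shows inactivation rather than reagent depletion. Use 50 mM MOPS, adjusted to pH 7.0 at each temperature, and compare the complete curves.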